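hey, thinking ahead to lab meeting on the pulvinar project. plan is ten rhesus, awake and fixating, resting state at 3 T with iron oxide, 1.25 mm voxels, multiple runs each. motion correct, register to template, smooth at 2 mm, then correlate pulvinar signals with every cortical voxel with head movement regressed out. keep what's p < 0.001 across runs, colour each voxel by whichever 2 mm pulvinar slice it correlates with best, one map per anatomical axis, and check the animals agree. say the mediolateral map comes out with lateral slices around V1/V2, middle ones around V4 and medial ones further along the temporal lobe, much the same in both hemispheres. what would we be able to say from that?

Let's start with the colouring. A cortical voxel will correlate with several slices, especially when our smoothing is as wide as a slice, and we keep only the winner. That can turn a small advantage into a sharp border. But near-ties decided by noise would give us speckle, and one unusually clean slice would tend to win everywhere. Neither readily produces a progression from V1/V2 through V4 to temporal cortex in both hemispheres.

Next we ask what the iron oxide does besides boosting sensitivity. It inverts the response, but does so in both pulvinar and cortex, so correlations keep their sign. It also darkens tissue around large veins, including those just medial to the pulvinar. That could weaken our medial slice and shift a border, but it would handicap that slice against all of cortex, whereas here it wins specifically in the temporal lobe.

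Then we consider what registration and smoothing mix in. Our most lateral slice could pick up some lateral geniculate signal, favouring V1, and cortex immediately beside the pulvinar could share signal with it. That blur reaches roughly two or three millimetres, though. To produce the whole sequence, it would have to reach V4 and lateral temporal cortex, roughly a centimetre or more away. The ordering also fits established macaque anatomy, in which early visual areas connect with more rostrolateral pulvinar and temporal areas with more caudomedial pulvinar.

So, provided the animals agree, we can say that pulvinar functional connectivity is topographically organised, with a bilaterally consistent lateral-to-medial gradient that follows the ventral visual pathway from early to later areas. We should describe each colour as the most strongly coupled slice, since the map doesn't establish exclusive territories, direct connections or direction of influence. The gradient itself is a sound conclusion to take to lab meeting.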